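# An adenovirus with related CMV promoters in tandem can lose its upstream gene

When you build an adenoviral vector with two expression cassettes in the same orientation, the gene between the promoters can disappear during virus growth. In chimpanzee adenovirus ChAd63 carrying ME-TRAP and GFP at E1, grown in HEK293 cells, a genome with two human CMV promoters rearranges. The tempting fix is to replace one with simian CMV, which is only about 61% identical. Yet that vector loses its upstream gene almost completely within three passages.

The promoters probably recombine, deleting what lies between them. Alternatively, a burdensome gene or large insert may slow virus growth, letting deletions of any origin take over.

Check the stock at the passage you will use. Digest DNA from purified virus beside its parental plasmid, using enzymes that release the upstream gene. A weakened gene fragment with new bands means rearrangement. Matching patterns exclude major loss, but not a small deleted population. For dosing, use quantitative or digital PCR to calculate the retained fraction: (gene/backbone in virus) divided by (gene/backbone in plasmid). If there is loss, sequence the junction. A hybrid promoter confirms promoter recombination, whereas breakpoints elsewhere mean that changing promoters may not help.

If cells need not all receive both genes, mix two single-cassette vectors and titrate their ratio. A 4-1BBL adjuvant vector can raise mouse T cell responses at five- to tenfold excess, but not at equal doses, and a fivefold excess fails in macaques.

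For a single vector, first try human CMV upstream and the unrelated human EF1α promoter downstream, with different polyadenylation signals, at E1 of human adenovirus 5. This design gives a usable vector with 4-1BBL and TIP-EGFP, so copy it closely before varying its parts. Promoter choice is a likely but not established reason that it fares better, since the backbone, genes and cloning route also differ. Growing your own construct with each promoter pair side by side will settle that. However, EF1α may be unsuitable for a clinical vaccine, because its human sequence raises theoretical concerns about genomic integration.

Don't assume that the speed of loss carries over to other genes, backbones or cells, or that some lower percentage identity is safe. Duplicate human CMV promoters remain reasonable for plasmid-only work, as they propagate stably in E. coli.

For a tandem adenoviral vector, don't count on simian CMV to make a second CMV promoter safe. Split the cassettes or, for research use, try CMV with EF1α, and confirm that the viral DNA retains the upstream gene before using the stock.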